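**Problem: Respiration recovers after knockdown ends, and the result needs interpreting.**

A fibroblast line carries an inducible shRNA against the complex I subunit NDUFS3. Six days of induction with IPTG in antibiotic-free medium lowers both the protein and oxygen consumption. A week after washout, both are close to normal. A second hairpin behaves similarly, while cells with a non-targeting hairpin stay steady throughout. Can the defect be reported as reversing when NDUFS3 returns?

Yes. Washout becomes hard to interpret when the inducer itself burdens mitochondria. Doxycycline inhibits mitochondrial translation and may harm deficient cells at a dose that controls tolerate, so removing it could help even if no protein returned. That case calls for an shRNA-resistant transgene, expressed at near-normal levels while the drug continues. Evidence for this sensitivity varies between labs, and doxycycline users should check it in cells depleted by another route.

These fibroblasts were induced with IPTG, which is not known to inhibit mitochondrial translation, and their medium contains no antibiotics. Proceed with the ordinary analysis.

1. Normalize oxygen consumption to cell number.
2. Compare washout with continued induction at the same time point, using independent cultures as replicates.
3. Test whether washout helps the targeting lines more than the non-targeting line.
4. Plot NDUFS3 abundance beside respiration.

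Report that the defect reverses as the protein returns. The agreement between the two hairpins argues against an off-target effect, and this conclusion needs no extra group restored under continued induction.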